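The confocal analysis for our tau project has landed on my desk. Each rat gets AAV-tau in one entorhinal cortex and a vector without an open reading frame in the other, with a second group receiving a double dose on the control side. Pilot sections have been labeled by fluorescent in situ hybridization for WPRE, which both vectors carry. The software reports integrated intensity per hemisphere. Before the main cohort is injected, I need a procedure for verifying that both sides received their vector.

The intensity ratio between hemispheres would mislead me, because it reflects what cells do with the RNA as well as how much vector arrived. Tau message should fill cells. The non-coding message will probably remain as dim specks, perhaps because it is held in the nucleus or broken down faster. Sharing a brain doesn't remove that difference, and I can't count on a doubled dose or tau-induced cell loss to cancel it. My verdict has to rest on spread and DNA.

First, I'll titer both stocks by droplet digital PCR, as qPCR values can differ from it by about a factor of two.

Second, I'll write into the plan that a dimmer, speckled control side is compatible with equal delivery. I won't normalize outcomes to fluorescence or exclude rats with a common brightness cutoff.

Third, I'll use the pilot slides and uninjected tissue to choose acquisition settings and a threshold that detect lone specks. Settings chosen for bright tau cells could erase the control side.

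Fourth, I'll draw around the territory containing labeled cells in each serial section. Coverage equals the summed territory within entorhinal cortex divided by the summed entorhinal area. Counting positive pixels would bring cell filling back into the answer.

Fifth, I'll record speckled versus filled cells at high magnification with DAPI. Intensity can serve as a delivery check only among hemispheres given the same construct.

Sixth, I'll reserve rats for measuring vector DNA on each side before neurons start dying.

Faint specks across the target will count as consistent with delivery, while absent or off-target label will send me back to the surgery and staining records. The double dose should reach a wider territory. I won't increase it to match brightness, since that risks gliosis.

The evidence behind this expectation is narrow and gives no correction factor. My threshold, coverage and DNA checks are reasoned precautions, so I'll try them on pilot material first.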